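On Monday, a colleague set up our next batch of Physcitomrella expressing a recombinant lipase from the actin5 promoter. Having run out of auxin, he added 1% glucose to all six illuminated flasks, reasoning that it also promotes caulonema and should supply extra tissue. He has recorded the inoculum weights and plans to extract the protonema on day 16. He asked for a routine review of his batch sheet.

The substitution should be reversed. Although both additives promote caulonema, auxin can multiply product content, whereas 1% glucose may forfeit around nine-tenths of it by day 16 with no compensating growth. Sucrose is also risky. He should restart without sugar, obtain 1-naphthaleneacetic acid and dose three flasks at 10 µM, leaving three untreated. Repeated assays until harvest, expressed as lipase per gram times total fresh weight, should decide between them. As this effect is established for only one line, keeping matched glucose flasks would show whether ours shares it.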